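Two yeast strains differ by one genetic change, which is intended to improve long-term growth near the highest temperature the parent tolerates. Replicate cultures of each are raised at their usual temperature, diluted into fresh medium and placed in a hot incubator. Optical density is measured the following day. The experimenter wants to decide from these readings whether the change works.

The starting cells were built at their usual temperature. Each doubling halves that inheritance, leaving roughly 1/2^n per cell after n doublings. This may explain, though it is unproven, why a real benefit can be undetectable for a day or two. Doublings stop at saturation, so further dilution of old material requires fresh medium. It follows that both strains should stay hot and be restarted at OD600 0.1 every 24 hours, for about seven passages. Plot each passage, and compare 24-hour densities across independent lineages once neither strain is drifting.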